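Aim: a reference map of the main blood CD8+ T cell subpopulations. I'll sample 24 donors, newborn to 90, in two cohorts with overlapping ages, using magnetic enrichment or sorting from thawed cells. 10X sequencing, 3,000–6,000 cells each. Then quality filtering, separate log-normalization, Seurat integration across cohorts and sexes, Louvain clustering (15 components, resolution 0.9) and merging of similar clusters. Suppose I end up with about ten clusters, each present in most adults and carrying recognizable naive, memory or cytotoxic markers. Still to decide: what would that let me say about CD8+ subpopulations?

My first question is whether these clusters could be donors or batches in disguise, since magnetic enrichment, sorting and thawing can all leave signatures. For that to explain the map, though, I'd expect clusters confined to a few people or one cohort. Here each appears in most adults, the cohorts overlap in age, and the markers match known biology. Integration can force some mixing, but it would hardly invent coherent naive, memory and cytotoxic programs across so many people. Preparation is more likely to shift proportions than to create these populations.

I also wonder how much the number ten means. With roughly 70,000 to 140,000 cells, I have ample coverage of the main populations, but memory and effector states grade into each other. A different resolution or merging rule could split or join neighbours without changing the broad structure.

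So I'd say this is a sound reference map of the main transcriptional subpopulations of blood CD8+ T cells, resolved here into about ten groups shared by most adults. I'd label them by their markers and expect newborns to be mostly naive. I wouldn't claim that there are exactly ten fixed lineages, or that every rare state is represented.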